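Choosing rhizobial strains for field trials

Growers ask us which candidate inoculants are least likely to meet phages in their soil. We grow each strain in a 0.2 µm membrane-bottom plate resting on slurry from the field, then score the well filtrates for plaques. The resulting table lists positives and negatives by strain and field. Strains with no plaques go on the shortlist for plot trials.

1. Remove the underdrain and seed strains in broth and 0.5% agar, both with 1 mM CaCl2. Use about 10^5 CFU/mL, or more for slow growers. Some phages yield better in agar.
2. **Close every well with adhesive PCR film, pressing on the rims and sparing the membranes.** The shortlist depends on this. Slurry does not reliably replenish loosely lidded wells, so broth titres drop and agar may yield nothing, making vulnerable strains look safe. Phage entry needs no evaporation, and aerobes can enrich phages while sealed.
3. Incubate on slurry in a lidded, Parafilm-wrapped tray. Start with 68 hours at 20 °C and 100 rpm to allow growth.
4. Loosen agar with 100 µL of phage buffer per well. Remove cells through a fresh, intact filter plate at 2,000 × g for 10 minutes, then assay.
5. Accept negatives only where volumes held and a known phage, spiked into a control reservoir at 10^6 PFU/mL, amplified well beyond that level. Cover evidence is limited, so check poorly growing strains individually before shortlisting them.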